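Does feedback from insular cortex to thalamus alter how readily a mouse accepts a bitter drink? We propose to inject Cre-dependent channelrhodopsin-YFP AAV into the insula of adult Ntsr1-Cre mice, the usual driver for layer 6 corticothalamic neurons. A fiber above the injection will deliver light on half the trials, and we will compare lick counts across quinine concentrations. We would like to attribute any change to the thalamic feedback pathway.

Work backward from a change in licking. Light excites cells carrying opsin, and opsin appears in infected cells carrying Cre. Calling the effect corticothalamic therefore requires that insular Cre cells project to thalamus, which the line's reputation elsewhere cannot establish.

Medial prefrontal cortex shows how that inference can fail. Labs obtain conflicting patterns there: layer 5a cells projecting densely to accumbens, with none in layer 6 (GN220), or largely layer 6 corticothalamic cells (a line listed as GN209). My own hunch about the first pattern is that the gene belongs to different cell classes in higher-order cortex, and I am not convinced that founder alone accounts for the conflict. The insula is a different association area, so neither those patterns nor the textbook one can be assumed. Each link has to be observed.

1. The animal supplies the Cre, so identify its founder line.
2. Only infected cells can appear, so cover the deep insular layers with Cre-dependent reporter in two or three mice. Add motor cortex injections, where labeling restricted to layer 6 suggests that mice and virus are sound.
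3. Native fluorescence leaves thin axons and some somata unseen, so immunostain the reporter.
4. Layer assignment needs landmarks, so stain calbindin for 2/3, Ctip2 for 5b and 6, and FoxP2 for 6. Find 5a between the first two bands, and tally cells in and above layer 6.
5. Your claim rests chiefly on where the axons go, so image both accumbens and thalamus, including the mediodorsal and taste relay nuclei.
6. Sparse labeling can conceal a pathway, so redo injections yielding under about 100 cells before ruling one out.

Begin taste testing with Ntsr1-Cre if layer 6 somata and thalamic axons predominate. Otherwise, take FoxP2-Cre as the next candidate and map it in the insula before implanting any fibers.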